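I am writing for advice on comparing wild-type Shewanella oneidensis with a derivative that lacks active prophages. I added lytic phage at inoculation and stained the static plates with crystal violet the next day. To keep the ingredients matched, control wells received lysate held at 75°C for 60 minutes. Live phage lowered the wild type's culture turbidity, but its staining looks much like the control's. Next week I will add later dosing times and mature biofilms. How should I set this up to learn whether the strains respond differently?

Similar staining in your two groups could mean that both treatments increased biofilm. Heated lysate can promote biofilm in this species with or without active prophages, so it can mask stimulation by live phage and make later clearance look stronger. Each strain needs its own plain-medium baseline.

Start by dispensing 200 µL of culture at OD600 0.15 per well, leaving some wells uninoculated as blanks. Assign three groups to every combination of strain and dosing time. Group U gets 10 µL of medium, group P gets 10 µL of live lysate containing about 10^6 PFU, and group H gets 10 µL of heated lysate at the same dilution.

Treat separate formation wells at 0, 3, and 6 hours, then stain them all at hour 24. Let the removal plates grow for 24 hours before treatment, and stain sets at intervals through a further 24 hours, since substantial loss may come late. Record OD600 ahead of each staining.

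Within each independent experiment, subtract blanks and average the groups. Plot 100 × (P − U) / U and 100 × (H − U) / U side by side, and compare the strains on these values. Also inspect H/U for each strain. A value of 1.4, for instance, would mean that the heated baseline divides your fold change by 1.4. Experience elsewhere is mixed and the supporting evidence covers just one phage, so let this ratio tell you whether your own lysate is neutral.

Keep P versus H only as a secondary test of what heating changes. The cause of the heated effect is unknown, and live lysate may not share it. To distinguish virions from debris, include purified phage or phage-free lysate.

Finally, lower turbidity is compatible with heavier attachment, especially after early dosing of the wild type. If you see both, image the wells for dead cells and extracellular DNA, which may help survivors stick.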